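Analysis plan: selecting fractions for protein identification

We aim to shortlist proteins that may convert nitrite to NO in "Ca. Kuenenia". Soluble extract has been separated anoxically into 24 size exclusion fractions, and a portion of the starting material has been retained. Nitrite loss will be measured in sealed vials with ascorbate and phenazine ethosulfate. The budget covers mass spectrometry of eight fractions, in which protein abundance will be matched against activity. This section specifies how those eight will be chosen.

A rushed screen could score weak fractions as inactive and drop their proteins from the shortlist. Brief incubations remove too little nitrite, and shaking, although attractive for expelling NO, has been seen to depress activity in this assay.

All vials will therefore remain stationary. Each 20 mL vial will hold 0.3 mL of anoxic reaction, a layer thin enough for NO to leave by diffusion. Reactions will contain 50 µL of fraction, 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. We will sample over four hours at 30 °C in darkness.

The shaking effect is sparsely documented and unexplained. We will adopt agitation only if it outperforms stationary replicates of our starting material, with enzyme-free blanks under both conditions.

Blank-corrected linear slopes will be scaled for dilution and fraction volume, then summed and compared with the activity loaded. Losing a third or more would be unsurprising. The eight selections will span every reproducible peak, including small ones. Proteins that track activity will be reported as candidates, since co-elution cannot establish physiological function.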